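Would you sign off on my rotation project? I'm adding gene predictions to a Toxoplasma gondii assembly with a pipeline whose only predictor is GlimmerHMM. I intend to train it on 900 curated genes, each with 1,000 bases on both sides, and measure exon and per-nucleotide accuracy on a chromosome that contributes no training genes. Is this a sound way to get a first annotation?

Yes, it is. The time to worry about kilobase flanks in this organism is when they go into training SNAP. With 500 to 1,000 genes, that program's exon sensitivity and specificity fall by up to about ten points relative to 250-base flanks, so it needs an export of its own.

Your only predictor is GlimmerHMM. In T. gondii, its exon scores are nearly constant across that range of lengths, and trimming brings no meaningful gain. With a training set near 1,000 genes, cutting to 250 bases actually costs around five points of per-nucleotide accuracy. You have no reason to spend rotation time comparing lengths.

Export the 900 genes as you intended, and make the ordinary checks that the coordinates are right and the genes are accepted. Train the model and run it on the excluded chromosome. Within the curated genes there, count exons with both boundaries correct and calculate per-nucleotide accuracy. Then keep your 1,000-base flanks and annotate the rest of the assembly.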